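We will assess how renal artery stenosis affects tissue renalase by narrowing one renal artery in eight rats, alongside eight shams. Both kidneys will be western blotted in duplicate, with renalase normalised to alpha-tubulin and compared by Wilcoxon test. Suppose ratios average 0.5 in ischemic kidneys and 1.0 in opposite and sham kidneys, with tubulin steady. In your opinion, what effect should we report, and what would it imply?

I see two useful comparisons here: the stenosed kidney against shams, and against the opposite kidney in the same rat. Both give a halving.

My first concern is that stenosis activates the renin-angiotensin-aldosterone system, which might alter renalase independently of reduced flow. But circulating hormones reach both kidneys. If they were enough to halve renalase, I would expect the opposite kidney to fall too, and it matches the shams. A systemic explanation would need some compensating effect to restore that kidney almost exactly to normal, which seems unlikely. Angiotensin generated within the stenosed kidney could contribute, but that would be one route by which the stenosis acts locally.

I also wonder whether injury could distort the denominator. Tubulin would have to double to produce this ratio on its own, and it is steady. Tubular atrophy could contribute to the loss of renalase, but the tissue would still contain less of it per unit protein.

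I would report that renal artery stenosis reduced tubulin-normalised renalase protein by about 50% in the ischemic kidney, with no apparent change in the opposite kidney. I would use the signed-rank test within rats and the rank-sum test against shams, with one averaged value per kidney. The result implies that renalase abundance falls as a local consequence of reduced perfusion. Whether this lowers circulating renalase or contributes to hypertension remains a separate question.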